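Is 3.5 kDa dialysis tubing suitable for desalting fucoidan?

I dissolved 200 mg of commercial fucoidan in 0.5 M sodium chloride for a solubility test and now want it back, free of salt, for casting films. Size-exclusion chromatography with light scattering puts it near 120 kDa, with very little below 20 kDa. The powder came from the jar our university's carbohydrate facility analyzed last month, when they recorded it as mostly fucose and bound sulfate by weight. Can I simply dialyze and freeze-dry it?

Dialyze it against plenty of water, just as you propose. Your chains are far larger than the cutoff, so they will stay in the bag while the salt leaves.

Rinse the tubing as its maker directs and leave generous slack, because the salty solution will draw in water. Stir it in about a hundred volumes of cold deionized water, changing the bath several times over two days. Stop when a fresh bath stays close to the conductivity of pure water for several hours. Then freeze-dry the contents and weigh what you recover.

Dialysis can be wasted effort when a purchased powder is known only by its label and molecular weight. Such material may give a plausible size yet consist of something like mannitol, leaving no fucoidan to retain, so an unknown lot needs its fucose and sulfate confirmed first. Your facility has already established both for the jar you used. There is no reason to test it again, and you can cite their analysis and the lot number when you describe the films.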